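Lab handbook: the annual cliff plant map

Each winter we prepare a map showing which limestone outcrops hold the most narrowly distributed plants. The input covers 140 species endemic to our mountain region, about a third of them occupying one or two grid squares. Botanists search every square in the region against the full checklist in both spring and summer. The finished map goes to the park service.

1. Weight each species by plain 1/A, where A is its occupied area. Every square has been searched, so a small area reflects real restriction. Heavy damping, such as 1/(A + 60,000 km²), belongs to broad maps where sparse, buffered records understate ranges and make visited sites look exceptional.

2. Add the weights within each equal-area square, because this measures how much of the species' ranges it holds.

3. Rank the squares and retain isolated high scorers, since they mark outcrops with true local endemics.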